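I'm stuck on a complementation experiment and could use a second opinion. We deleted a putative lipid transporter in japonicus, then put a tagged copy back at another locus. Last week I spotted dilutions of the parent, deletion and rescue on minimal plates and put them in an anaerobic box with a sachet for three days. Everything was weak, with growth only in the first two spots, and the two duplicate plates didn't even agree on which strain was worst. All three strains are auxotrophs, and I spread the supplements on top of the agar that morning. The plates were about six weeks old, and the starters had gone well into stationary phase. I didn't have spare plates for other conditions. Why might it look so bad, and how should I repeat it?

My best bet is the plates. Six-week-old agar may have dried unevenly, and supplements spread that morning can leave patches that limit all three auxotrophs, which would explain the disagreeing duplicates. Stationary starters probably added lag and lost viability, and three days is short for anaerobic minimal plates. With the parent weak too, this run says nothing yet about the transporter or the rescue.

I'd repeat it like this:

1. Pour fresh EMM plates with the required supplements mixed in at 225 mg/L each, plus YES plates. Let them dry for a day or two.
2. Streak the strains from the freezer and check their markers. If the deletion or rescue cassette restores a nutritional marker, use a matched parent, since that alone can change growth.
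3. Grow starters in supplemented EMM to OD600 0.3 to 0.6, and check for clumps or hyphae. Include a prototrophic wild type and, ideally, two independent rescue clones.
4. Adjust to OD600 0.3, make fivefold dilutions and spot 3 to 5 µL. Put every strain on each plate, changing the row order between duplicates.
5. Incubate both media in air and anaerobically at 30 °C. Use a fresh sachet sized for the box, with an oxygen indicator.
6. Photograph the aerobic plates at two to three days and the anaerobic ones at about five. Use a second box for an earlier look, because opening one lets oxygen in.

If the parent is weak everywhere, suspect the starters. If it is weak on EMM in both atmospheres while the prototroph grows, suspect supplement uptake and try glutamate instead of ammonium as the nitrogen source. If only anaerobic EMM is poor, check the wild type, since its anaerobic growth in EMM varies between labs for unknown reasons. If that is weak too, even after longer incubation, score the strains on YES or pilot buffered, supplemented yeast nitrogen base as a defined alternative. You can also try adding Tween 80 (420 mg/L) and ergosterol (10 mg/L), though japonicus normally needs neither. Keep lipid-free plates too, as lipids could either mask or reveal a transporter phenotype.

If the deletion is then reproducibly weak but the rescue fails, check expression and try an untagged copy under its own promoter.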